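Finding no bioplastic in an engineered leaf on day five, I'd probably blame the construct. But that date suits fluorescent reporters. The polymer seems to accumulate much more slowly, and is measurable on day thirteen after a repeat infiltration.

Likewise, neurons in thick, cool slices can seem indifferent to a channel blocker after twenty minutes, although ninety would silence them, probably partly through deeper penetration. Both negatives come from stopping too soon.

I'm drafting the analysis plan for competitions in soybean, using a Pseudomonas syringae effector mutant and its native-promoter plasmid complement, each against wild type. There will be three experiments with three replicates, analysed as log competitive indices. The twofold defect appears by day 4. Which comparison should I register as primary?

Registering a comparison also fixes a deadline, and whatever arrives afterwards gets counted as absent. Day 4 would be my twenty-minute exposure, potentially committing me to rejecting a working complement.

In bean, rescue can go from undetectable on day 4, through partial or none on day 7, to apparently complete on day 14. The cause is unsettled, and soybean needs its own time course. I'll pick three harvests from its wild-type growth curve and register complemented versus mutant at the late plateau. I'll also compare each index with 1 and report confidence intervals, recording failure only if the defect persists that late and the plasmid still hasn't improved it.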